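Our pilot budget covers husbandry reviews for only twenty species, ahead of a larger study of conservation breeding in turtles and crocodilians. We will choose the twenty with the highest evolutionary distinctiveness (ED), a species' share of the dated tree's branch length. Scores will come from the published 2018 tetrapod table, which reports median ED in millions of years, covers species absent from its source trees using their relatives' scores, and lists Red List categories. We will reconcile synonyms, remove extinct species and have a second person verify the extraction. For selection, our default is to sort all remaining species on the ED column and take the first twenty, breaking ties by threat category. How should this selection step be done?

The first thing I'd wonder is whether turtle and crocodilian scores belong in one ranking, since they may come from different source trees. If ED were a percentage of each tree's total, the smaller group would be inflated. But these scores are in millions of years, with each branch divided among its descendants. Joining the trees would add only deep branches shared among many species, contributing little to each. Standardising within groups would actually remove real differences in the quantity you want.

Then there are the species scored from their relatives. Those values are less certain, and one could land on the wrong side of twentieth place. Whether that is a harmless swap depends on whether borrowing adds a little noise or can shift several species a long way. Imagine a sampled species alone on a 50-million-year branch, with an omitted sister that split off four million years ago. Copying the score gives the sister 50, although its share is really 4 plus half of 46, or 27. An ancient species assigned its young relatives' score would be wronged in the opposite direction. Your second checker would find both numbers perfectly transcribed.

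That shows large errors are possible, but their actual direction is something only experimental testing has begun to indicate. Imputed values seem to run high for many turtles, on limited evidence, while results for other groups and methods range from too low to too high. You therefore can't apply a blanket discount, and deleting those species would penalise them for being unstudied.

I would rank the tree-derived scores to get a provisional cutoff, then compare each imputed species, including low scorers, with newer dated phylogenies. A split from its closest living relative older than the cutoff supports admission, while a younger split means recalculating its share of the branches. Fill the twenty places from the supported values, break ties by threat, and list species lacking evidence as unresolved.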